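How can the right candidate be present and still fail to do its job?

In proteomics, software assigns each spectrum to the best-scoring peptide in a database. If the database includes doubtful sequences predicted from those very spectra, a wrong variant of the same mass can outscore the true peptide. Deleting the wrong match afterwards doesn't bring back the right one.

In cell culture, a line engineered to make a cystine transporter tends to import less than a line that naturally contains the same amount. The added protein probably has to compete with other transporters for the partner that escorts them to the cell surface.

Both outcomes seem to turn on who else wants the same limited thing.

Exercise.

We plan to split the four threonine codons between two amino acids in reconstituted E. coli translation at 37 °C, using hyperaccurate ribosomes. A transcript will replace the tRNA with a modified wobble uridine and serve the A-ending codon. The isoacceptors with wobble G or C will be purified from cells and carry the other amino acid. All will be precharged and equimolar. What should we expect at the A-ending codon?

Solution. Several unlike readers have access to a site that accepts only one. As with the spectrum, the strongest candidate need not be the correct one. As with the transporter, equal amounts need not give equal performance. Native tRNAs probably gain strength from their modifications, so suspect a mixed product, with the transcript's amino acid under-represented.

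Competition alone can't identify the intruder. For that you need to know that hyperaccurate ribosomes reject third-position G:A pairs, anticodon base first, while tolerating C:A. The native with wobble C is therefore the chief suspect.

For leucine, an evenly matched set made entirely of transcripts splits more cleanly than a hybrid. Start there for threonine too, keeping the hyperaccurate ribosomes, but test the extrapolation. Charge each tRNA with a distinct threonine isotopologue and translate one reporter per codon at 5 µM per tRNA, without free threonine or its synthetase. Compare both sets by mass spectrometry, and assign each codon to its dominant reader in the cleaner one.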